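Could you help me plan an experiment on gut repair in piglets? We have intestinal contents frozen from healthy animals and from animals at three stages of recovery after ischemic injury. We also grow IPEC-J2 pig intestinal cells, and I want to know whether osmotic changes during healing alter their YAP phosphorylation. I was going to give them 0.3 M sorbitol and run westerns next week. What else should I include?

Put those contents through an osmometer before treating any cells. For each stage, subtract healthy from injured osmolality. Any rise in mOsm/kg is approximately the sorbitol to add in mM. In mouse colon healing after DSS colitis, this comes to only 0.1 M, though your piglets may differ.

The dose matters because it can set the direction. Twenty minutes at 0.1 M lowers YAP phosphorylation and favors target expression, whereas 0.2 M or more raises phosphorylation through LATS. Your 0.3 M could therefore suggest the opposite of what healing tissue does.

If your difference is near 100, add 222 µL of 1 M sorbitol in medium to 2 mL, give controls plain medium, and lyse at 20 minutes. Measure the pig equivalents of phospho-S127 and phospho-S381 against total YAP, along with CTGF and CYR61 transcripts. A fall should disappear with OXSR1 knockout but persist after NLK knockdown.

Support comes mainly from transformed human cells, and other labs report mixed results. Check yours at 0, 0.05, 0.1, 0.2 and 0.4 M, holding time and density constant.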